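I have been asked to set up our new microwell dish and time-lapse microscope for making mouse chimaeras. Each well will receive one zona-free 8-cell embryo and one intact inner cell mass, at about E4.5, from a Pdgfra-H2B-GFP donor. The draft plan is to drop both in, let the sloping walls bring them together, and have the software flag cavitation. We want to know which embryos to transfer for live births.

Scoring cavities would pass embryos that will never be born. The wells leave it to chance which face meets the host, and outward-facing primitive endoderm stays on the surface where trophectoderm should form. Those embryos still cavitate and implant.

I will therefore join each pair before loading, in M2 with phytohaemagglutinin, turning the green endoderm against the blastomeres and the epiblast away. After rinsing and loading, I will use the first fluorescence frame to check that nothing has rolled. Later frames must show no GFP on the outer surface before I approve a transfer.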